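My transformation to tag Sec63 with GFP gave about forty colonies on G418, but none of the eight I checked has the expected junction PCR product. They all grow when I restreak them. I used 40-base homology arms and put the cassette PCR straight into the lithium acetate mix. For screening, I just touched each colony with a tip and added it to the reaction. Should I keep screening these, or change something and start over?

Keep these colonies and change the screen first. My best bet is that the colony PCR is failing, because untreated yeast lyse poorly and too many cells inhibit the reaction. Forty-base arms and unpurified cassette are both routine, and growth on restreaking suggests real resistance.

The quickest check is to look at log-phase cells from a dozen or more clones under a fluorescence microscope, next to the parent. Sec63-GFP gives a ring around the nucleus and a patchy line beneath the cell surface. The cassette's GFP has no promoter of its own, so that pattern is strong evidence of correct tagging.

For the PCR, suspend a small fresh colony in 100 µl of 200 mM lithium acetate with 1% SDS and heat at 70°C for five minutes. Add 300 µl ethanol, spin, wash with 70% ethanol, dry and resuspend in 100 µl water. Spin out the debris and use 1 µl. Aim for a product of 300 to 700 bp, with one primer in SEC63 outside the homology arm and one in GFP. Alongside it, run a known good genomic primer pair on each extract. If that fails, the problem is still the prep or PCR. If it works and the cells show ER fluorescence, suspect your junction primers.

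If the control works and the cells are dark, the cassette probably went elsewhere, so screen the rest by microscopy. Should the strain already carry an MX marker, the shared TEF promoter and terminator make marker swapping likely, so check whether the old marker has been lost. Template carryover is mainly a concern if your plasmid replicates in yeast, which standard pFA6a vectors don't.

I'd only start over if all forty are negative. Check that the forward arm ends immediately before the stop codon and is in frame with GFP, then extend the arms to 60 bases or more. Transform about 1 µg and allow three to four hours in YPD before selection.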